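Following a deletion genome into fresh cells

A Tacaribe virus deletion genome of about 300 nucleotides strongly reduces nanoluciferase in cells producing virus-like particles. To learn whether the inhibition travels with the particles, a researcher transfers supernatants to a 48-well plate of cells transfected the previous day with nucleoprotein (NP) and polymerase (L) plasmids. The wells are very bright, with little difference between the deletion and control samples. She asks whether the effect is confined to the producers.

These targets are overexpressing the very proteins for which the deletion genome is thought to compete. Added NP and L raise the signal but can hide most of the inhibition, even when particles deliver less minigenome. Her main readout should be untransfected targets.

Keep NP and L limiting in producers. At 72 hours, divide each supernatant between untransfected and supplemented cells, and read both after another 72 hours. Within each set, divide the deletion sample by its control. A ratio below one in untransfected cells, alongside a ratio near one with helpers, indicates masked carryover.

Verify that the untransfected control clearly exceeds the background from producers lacking L and decreases when diluted. If it is too faint, titrate helpers at doses scaled to well area and retest dilution before accepting a negative result.

Measure both RNAs in the particles as well. Distinguishing poorer delivery from continuing competition requires a further transfer with matched minigenome input. Support for masking is narrow, so compare both target conditions whenever the dose or virus system changes.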